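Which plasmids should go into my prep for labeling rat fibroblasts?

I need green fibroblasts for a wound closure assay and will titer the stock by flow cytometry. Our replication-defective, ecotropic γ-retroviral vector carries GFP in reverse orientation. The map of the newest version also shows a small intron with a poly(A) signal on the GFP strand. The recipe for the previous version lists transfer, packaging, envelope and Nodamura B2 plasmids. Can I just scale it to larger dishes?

Take out the B2 first. Your previous vector made opposing transcripts that paired into double-stranded RNA, and B2 softened the resulting loss of titer. The new intron terminates the antisense transcript early, then is spliced out of the genome before packaging. With little left to rescue, B2 can reduce your yield. It may bind the genome and hinder packaging, although that is unproven.

The evidence is limited, so measure the loss yourself:

1. Make at least three pairs of preps, one with B2 and one with the same mass of empty plasmid.
2. Apply dilutions to your fibroblasts and use wells that are under 20% green.
3. Calculate transducing units per mL as positive fraction × cells seeded ÷ mL of supernatant.

Your producers should look almost dark, since GFP expression returns only in the target cells.

If the B2-free stock is still weak, look for splice sites flanking the packaging signal, which could cause missplicing. Should you switch to VSV-G, also suspect spliced progeny entering the producers and making double-stranded RNA again.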